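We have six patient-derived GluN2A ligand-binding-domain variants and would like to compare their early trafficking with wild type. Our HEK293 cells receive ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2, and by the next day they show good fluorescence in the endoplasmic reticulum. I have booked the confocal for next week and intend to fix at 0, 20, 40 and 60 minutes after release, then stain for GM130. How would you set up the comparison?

Switch your main readout to surface staining after 60 minutes in 1 µM ligand. Expect a flat GM130 curve even for wild type, which reaches the membrane without detectable Golgi accumulation, so that time course could hide real defects. Stain fixed, nonpermeabilized cells for mNeonGreen in a separate color. Express background-corrected stain per unit of native fluorescence as a fraction of released wild type, keeping unreleased wells for each variant. Not every lab finds this pattern, so first test wild type both ways, with GluN1/GluN3A at 0 and 30 minutes as your Golgi-positive control.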